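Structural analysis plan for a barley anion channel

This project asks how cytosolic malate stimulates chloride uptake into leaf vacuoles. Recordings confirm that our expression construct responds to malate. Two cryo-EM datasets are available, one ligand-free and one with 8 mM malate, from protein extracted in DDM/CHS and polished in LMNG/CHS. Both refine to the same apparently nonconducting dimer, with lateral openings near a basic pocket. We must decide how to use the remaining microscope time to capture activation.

We will spend that time on protein prepared without cholesteryl hemisuccinate (CHS). This additive can wedge into lateral openings and present its succinate to malate-coordinating arginines, apparently trapping a lipid-filled pore. The matching structures may thus reflect the shared buffer. Adding more malate would not settle the matter, since CHS is locally enriched in micelles. Stages 2 and 3 have priority.

1. We will search the current maps for sterols with head groups in the basic pocket. Malate density elsewhere will not count as evidence against competition.

2. We will extract in DDM and exchange into LMNG, omitting CHS throughout and holding other variables constant. The batch will be split between 0 and 8 mM malate, so that ligand addition and CHS withdrawal can be assessed separately.

3. Each dataset, including the originals, will undergo the same symmetry-free classification focused on the pore and its openings. We will score lipid occupancy, ligand density and side-chain orientation, because blocked and cleared states can have backbones within about 1 Å RMSD. We will also note resolution differences, which can affect how many classes emerge.

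4. Residual chains of 16–18 carbons will be provisionally assigned to phospholipid, as LMNG tails are only about ten carbons long. Tandem mass spectrometry of extracted lipids will test their presence but cannot locate them.

5. Radius profiles with and without lipid coordinates will distinguish a plug from a protein gate, using about 1.8 Å as the minimum for bare chloride.

6. Candidate contacts will be tested by mutagenesis and patch clamp, and permeation by simulation under voltage. A wide class will not be called conducting on geometry alone.

The rationale comes from one channel, where competition was inferred and not directly measured, and native lipid gating remains unconfirmed. Pending the new data, our conclusion is restricted to no detectable malate-dependent change in CHS. Bilayer and voltage experiments will follow if omission has no effect.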